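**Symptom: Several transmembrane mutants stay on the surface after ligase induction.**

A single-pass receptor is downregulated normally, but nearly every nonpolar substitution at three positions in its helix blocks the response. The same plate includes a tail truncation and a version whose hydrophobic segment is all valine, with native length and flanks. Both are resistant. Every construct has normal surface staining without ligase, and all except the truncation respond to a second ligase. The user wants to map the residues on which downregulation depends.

**Diagnosis:** The mutants most likely mark a real sequence requirement. Point substitutions are misleading when the helix only has to be permissive, because an introduced side chain can then cause resistance without removing anything the ligase needs. In that case, a featureless helix would still be downregulated. Here the all-valine version resists this ligase, although it reaches the surface and remains a substrate for another. The native sequence therefore supplies something, and ordinary mapping can proceed.

**Action:**

1. Record geometric mean staining with ligase (P), without ligase (M) and in receptor-negative cells (B). Calculate susceptibility for each construct as 1 − (log P − log B)/(log M − log B).

2. Compare each value with wild type, which defines the full response, and with the tail truncation, which defines resistance.

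3. Rank positions by their nonpolar and weakly polar substitutions. Favor those where almost every such change impairs downregulation, as at the three already found.

4. Look for further effects three, four and seven residues away. That spacing places the candidates on one face of the helix.

5. Scan several juxtamembrane residues on each side, since the ligase may also depend on positions outside the membrane.

6. Restore the candidates to the all-valine construct, singly and together, and check surface expression again. A single important residue may recover only a small fraction of the wild-type response, so run enough replicates to detect a modest gain.

**What to report:** State that downregulation depends on the native transmembrane sequence, and name the positions supported by the scan and by any rescue. Avoid calling them direct contacts. Surface staining cannot tell whether a mutant fails to bind the ligase or never meets it.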